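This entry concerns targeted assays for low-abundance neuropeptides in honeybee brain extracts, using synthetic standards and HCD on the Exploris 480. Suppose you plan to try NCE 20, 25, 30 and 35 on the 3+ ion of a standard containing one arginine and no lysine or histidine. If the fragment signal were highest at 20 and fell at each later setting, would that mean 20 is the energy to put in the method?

It would mean that the peak may lie below the range you tried.

1. Compare the charge with the number of Arg, Lys and His residues. Here three exceeds one, and ions with such an excess have lower optimal energies as a group.
2. Infuse the standard and cover NCE 4 to 42 in increments of 2. The optimum can be in the mid-teens, which a series starting at 20 cannot reveal.
3. Record five scans per energy in shuffled order, so that spray drift does not imitate an energy effect.
4. Find the highest mean intensity of the fifth-ranked fragment, counting only those of three residues or more. This favors several usable transitions, which can already be well formed at low energy.
5. Compare with NCE 30. A ratio of 1.5 or more and a one-sided Welch's p below 0.05 separate a clear gain from a small or noisy one.
6. Repeat for the other charges from 1+ to 4+, since their optima can differ by no fixed amount. Save each measured optimum in the method.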